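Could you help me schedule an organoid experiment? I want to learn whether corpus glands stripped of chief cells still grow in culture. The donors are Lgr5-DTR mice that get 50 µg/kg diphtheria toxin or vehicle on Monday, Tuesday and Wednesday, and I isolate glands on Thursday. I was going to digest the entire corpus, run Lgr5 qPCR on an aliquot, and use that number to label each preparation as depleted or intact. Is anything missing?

Yes, you need to fix a strip of each corpus before digesting the rest. By Thursday, glands with hardly any chief cells may contain as much Lgr5 mRNA as controls. The likely reason is that stromal R-spondin 3 rises during dosing and drives Lgr5 in surviving cells. Hybridizing sections for Lgr5 would pick up those survivors as well.

1. Take the strip from the same region in every donor, about 24 hours after Wednesday's injection.
2. Plate the glands under coded labels while you process the strips.
3. Label chief cells with an antibody to gastric intrinsic factor (GIF), adding GSII lectin and Ki67.
4. Score full-length glands, noting GIF+GSII+ cells apart. Divide each donor's GIF+ cells per gland by the vehicle average, and subtract the result from one.
5. Call a preparation depleted when basal GIF+ cells are nearly absent, histology agrees, and vehicle donors look normal. Try 80–90% loss as a provisional threshold for piloting.

This advice rests on little evidence, and not every lab sees the effect. Run your planned qPCR on the first donors to see whether it follows the staining.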